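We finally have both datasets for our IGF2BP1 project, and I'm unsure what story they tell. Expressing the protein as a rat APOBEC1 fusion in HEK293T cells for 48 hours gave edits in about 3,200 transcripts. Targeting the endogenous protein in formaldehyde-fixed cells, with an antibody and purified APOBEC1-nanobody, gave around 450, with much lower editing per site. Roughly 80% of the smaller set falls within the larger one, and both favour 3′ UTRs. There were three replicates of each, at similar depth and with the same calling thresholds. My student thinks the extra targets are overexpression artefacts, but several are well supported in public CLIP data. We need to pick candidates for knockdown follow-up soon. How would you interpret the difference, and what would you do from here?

Most likely you're seeing the same binding programme at two sensitivities. The expressed fusion accumulates edits for 48 hours, whereas fixed cells give a less efficiently edited snapshot, so identical thresholds miss weaker targets. Overexpression probably adds some, but the overlap and CLIP support argue against dismissing them all.

- Pool the fixed-cell reads over the extra sites. Editing above a no-primary control supports real endogenous binding.
- Compare CLIP support with expression-matched non-targets, and discount sites edited similarly by APOBEC1 alone.
- Take most candidates from the roughly 360 shared transcripts, adding a few CLIP-supported extras and unbound controls.

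Use two independent siRNAs and measure RNA stability as well as abundance. IGF2BP2 and IGF2BP3 can compensate, so try a combined knockdown before rejecting a candidate.

Salt and cooling can inhibit purified rat APOBEC1, though perhaps not in every setup, so if you repeat the fixed-cell experiment, test about 20 mM NaCl at 37 °C against your current conditions.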